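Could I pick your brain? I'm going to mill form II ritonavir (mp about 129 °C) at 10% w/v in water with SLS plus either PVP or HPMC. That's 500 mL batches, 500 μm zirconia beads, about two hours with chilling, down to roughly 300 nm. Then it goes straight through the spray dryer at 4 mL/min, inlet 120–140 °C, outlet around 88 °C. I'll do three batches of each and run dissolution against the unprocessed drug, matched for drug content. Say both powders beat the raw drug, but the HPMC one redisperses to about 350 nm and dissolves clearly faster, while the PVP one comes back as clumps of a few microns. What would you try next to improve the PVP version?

I first wonder when the clumps form. At 4 mL/min, 500 mL takes about two hours, so the feed has time to flocculate. Ritonavir's low solubility limits ripening, though, and SLS should keep the particles apart while they are dilute. Drying is the harsher step, because it packs them together within seconds and removes that charge protection. The 88 °C outlet is about 40 degrees below melting, but also roughly 40 above amorphous ritonavir's glass transition, so milling-damaged surfaces could stick wherever the polymer covers them poorly.

Could conversion to form I explain the dissolution gap? It would have to be substantial and differ between polymers. Wet milling among abundant seeds favours stable form II, and the powder stays well below melting, so I think that unlikely. A tenfold difference in redispersed size is explanation enough.

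I would treat this as aggregation during drying and add a soluble spacer to the milled PVP suspension, starting with lactose or trehalose at 0.5:1 and 1:1 by weight to drug. I'd also lower the outlet to roughly 60 °C, keep the collector cool, and size the last of the feed to confirm it is still near 300 nm. Redispersion to around 350 nm should close most of the dissolution gap.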